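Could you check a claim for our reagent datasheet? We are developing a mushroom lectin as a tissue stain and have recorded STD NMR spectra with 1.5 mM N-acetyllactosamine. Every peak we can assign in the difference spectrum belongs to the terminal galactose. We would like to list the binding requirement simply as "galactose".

These peaks arise when saturation passes from the protein to nonexchangeable sugar protons within about 5 Å. A neighbouring residue that binds through hydroxyls, or beside overlapped protons, can therefore be essential yet appear silent, even at its linkage position. Evidence on how often this happens is thin, so check your lectin directly.

Compare N-acetyllactosamine, its linkage isomer lacto-N-biose and methyl β-galactoside, keeping concentrations and settings identical. Signals from all three justify "galactose". Signals from N-acetyllactosamine alone suggest that your datasheet should also specify N-acetylglucosamine and the linkage.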